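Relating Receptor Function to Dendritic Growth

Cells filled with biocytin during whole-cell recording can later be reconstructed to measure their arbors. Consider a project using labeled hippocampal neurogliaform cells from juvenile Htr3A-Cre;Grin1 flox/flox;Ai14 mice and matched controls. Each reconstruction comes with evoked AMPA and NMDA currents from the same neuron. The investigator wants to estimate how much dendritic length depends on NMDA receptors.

Sort the reconstructions by each cell's NMDA/AMPA ratio before comparing lengths, cutting at the matched control minimum, about 1. With Htr3A-Cre, only around a quarter of labeled cells lack synaptic NMDA current, and half remain above the cutoff even in the third week, so pooling can halve the apparent effect. Compare low-ratio arbors with both wild-type arbors and those of escapers in the same slices. These fractions are provisional and need checking in each cross, since the same allele gives almost complete loss under Nkx2.1-Cre.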